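A tendon researcher would naturally assume that a larger percentage stretch means that collagen's repeating spacing ends up longer. But the sugar-derived compound methylglyoxal shortens the starting spacing from which that percentage is calculated. Treated fibrils can finish exactly where controls do, and still look far more extensible.

Now take drugs that trap topoisomerase enzymes on broken DNA. We quote the dose giving half-maximal breakage, but that means half of each enzyme's own maximum. A resistant variant whose maximum has collapsed can therefore look perfectly sensitive. In both cases, the thing under study has altered the yardstick.

Keep that in mind as we turn to bacteria.

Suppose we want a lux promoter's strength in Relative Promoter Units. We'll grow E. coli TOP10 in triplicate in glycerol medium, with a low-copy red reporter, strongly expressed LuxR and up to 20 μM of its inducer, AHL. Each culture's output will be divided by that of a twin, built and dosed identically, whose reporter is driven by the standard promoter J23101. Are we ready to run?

The twin is our starting spacing, our enzyme's maximum: a yardstick exposed to the very thing we're varying. If it shrinks, whatever we measure with it seems to grow.

Analogy can't tell you whether it does. You have to know that LuxR and AHL together can repress J23101, detectably between 10 nM and 1 μM, and by roughly four-fifths at 20 μM. Our top value could be four or five times too high, in cultures that grow normally.

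Happily, we can keep our ratio, because our yardstick lives in a separate tube. Leave LuxR in the reference, so that it bears the same burden, but give it solvent without AHL. For each culture, calculate fluorescence gain per unit time over optical density during exponential growth, and divide every dose by that one reference. Use the fully matched twin only to see how far J23101 falls.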